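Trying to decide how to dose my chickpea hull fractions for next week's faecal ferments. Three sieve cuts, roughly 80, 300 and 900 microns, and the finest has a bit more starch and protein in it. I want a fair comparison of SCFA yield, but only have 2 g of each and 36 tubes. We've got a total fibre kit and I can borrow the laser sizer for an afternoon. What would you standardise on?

Standardise on total fibre, at 50 mg per 5 mL culture, and report blank-corrected SCFA per gram of fibre. First give all three cuts the same simulated digestion, then dialyse and freeze-dry, so the extra starch and protein don't flatter the finest. Run the kit on the digested material, scaled down to duplicate 250 mg portions.

Use three donors in duplicate across six treatments: the three cuts, a blank, inulin, and some 900 micron material milled to about 80. That last one separates size from composition. Sample at 0, 8, 24 and 48 hours, since size may affect rate more than final yield.

Use the sizer to describe the hydrated particles. Don't dose by surface area, as that would cancel part of the effect you're comparing. Even inert particles may modestly raise SCFA, finer ones more, though not in every system. Before crediting nutrient access, follow up with size-matched glass beads at several masses in glucose medium.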